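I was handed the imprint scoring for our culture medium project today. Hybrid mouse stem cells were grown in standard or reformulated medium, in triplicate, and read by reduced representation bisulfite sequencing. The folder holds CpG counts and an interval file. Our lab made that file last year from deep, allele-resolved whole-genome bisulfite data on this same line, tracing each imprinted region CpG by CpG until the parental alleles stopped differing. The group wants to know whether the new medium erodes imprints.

My first decision is which CpGs belong to each locus. That takes extra work when coordinates come from a general catalogue, because an approximate entry can cut one region in two or end too early. A well-sequenced patch then falls outside it and disappears from the score. With such a file, I would inspect gaps and flanks and move the edges wherever the imprint continued.

Our intervals, however, were traced to the ends of the parental difference, in this line, with genome-wide coverage. The neighbouring DNA has already been examined, using samples separate from the ones I am scoring. A plain overlap is right, and padding would only mix in nonimprinted DNA.

I will proceed as follows.

1. I will keep CpGs with at least 20 reads in all six cultures, so that every score for a locus rests on the same sites.

2. I will test these genome-wide, calling a change at a difference of at least 25 percentage points and q ≤ 0.01.

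3. I will intersect the full set of covered sites with our file as it stands.

4. For each site, I will compute 100 × methylated reads / total reads. Then I will average within each interval and culture, including nonsignificant sites, since selecting only the hits would exaggerate any loss.

5. I will check that the standard-medium cultures sit near 50%. If they have already lost an imprint, that locus cannot tell me what the new medium does.

6. I will tabulate the scores alongside the numbers of tested and hypomethylated CpGs. Regions without usable reads will be marked unassessable, and I will not take a shortage of significant sites as proof of retention.

A consistent fall from about half methylation in the reformulated medium will count as erosion. I can start the intersection this afternoon.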